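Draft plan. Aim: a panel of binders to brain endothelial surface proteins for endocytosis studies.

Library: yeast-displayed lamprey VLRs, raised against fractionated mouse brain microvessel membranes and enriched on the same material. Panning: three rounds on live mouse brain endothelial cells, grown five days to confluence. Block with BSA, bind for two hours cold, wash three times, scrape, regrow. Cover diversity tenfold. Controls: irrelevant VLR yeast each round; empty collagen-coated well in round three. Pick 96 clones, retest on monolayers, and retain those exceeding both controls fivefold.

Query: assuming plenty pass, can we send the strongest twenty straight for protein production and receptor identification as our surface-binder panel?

Monolayer panning treats yeast retained in a well as yeast bound to the plasma membrane. That works when cell surface proteins are the main targets available to the library, so both the library's history and the culture matter.

Several routine concerns are covered. Cold binding limits internalization, tenfold coverage reasonably protects diversity, and BSA with irrelevant VLR yeast addresses general stickiness. The empty well detects binding to plastic or the collagen coating.

However, brain microvessels carry a substantial basement membrane, which can persist in membrane fractions. Immunization and enrichment on that material may both have favored matrix binders. Endothelial cells grown for five days then deposit their own matrix, including fibronectin, laminins and proteoglycans. Confluence hides some of it, but small gaps and cell retraction during cold incubation and washing can expose it. Multivalent yeast should hold well to these abundant, anchored targets, and scraping recovers matrix along with cells.

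Such clones would pass the proposed screen. They would exceed irrelevant yeast because their binding is specific, and exceed the empty well because a collagen coat lacks most deposited components. Retesting on monolayers repeats the ambiguity, and choosing the strongest signals could concentrate these clones further.

There is thus a substantial risk that many, quite possibly most, of the top twenty recognize extracellular matrix, so they should not go straight to production as a surface panel. First, test all passing clones, still on yeast, against matched five-day wells from which the cells have been removed nonenzymatically, and set aside those that bind the remaining matrix comparably. Second, confirm by microscopy that the remaining candidates attach to intact cell bodies. Send the strongest clones meeting both criteria for production and receptor identification.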